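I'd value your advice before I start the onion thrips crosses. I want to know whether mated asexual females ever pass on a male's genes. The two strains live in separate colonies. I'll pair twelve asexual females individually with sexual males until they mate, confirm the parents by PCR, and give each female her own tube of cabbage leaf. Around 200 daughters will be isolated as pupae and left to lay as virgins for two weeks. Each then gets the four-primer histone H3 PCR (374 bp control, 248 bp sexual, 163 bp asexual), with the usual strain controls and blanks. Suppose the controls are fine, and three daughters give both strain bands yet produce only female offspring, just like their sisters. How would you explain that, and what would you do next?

I'd read that as occasional paternal gene transfer, at roughly 1.5%, into daughters that still reproduce asexually. Could they be strays from the sexual colony? No, a virgin sexual female would produce sons and lack the asexual band. Stray DNA seems unlikely too, with separate colonies, individually isolated pupae and clean blanks, and any sperm or debris from the original mating is a generation removed. With the mothers already typed, the father is the natural source of that 248 bp band.

Next I'd genotype those three females' offspring and sequence the band to see whether the allele is inherited, then use flow cytometry to learn whether fertilization added a chromosome set.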